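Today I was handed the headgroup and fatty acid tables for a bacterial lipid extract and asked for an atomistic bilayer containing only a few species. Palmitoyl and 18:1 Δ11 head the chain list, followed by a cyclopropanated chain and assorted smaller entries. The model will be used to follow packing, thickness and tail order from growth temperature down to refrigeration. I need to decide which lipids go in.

I should preserve the extract's saturated fraction and represent its unsaturated chains with 18:1 Δ9, even though Δ11 is the native isomer. Simply taking the top entries removes the assortment of lengths and kinks that hinders packing, so the bilayer can become too thick and ordered on cooling. Shifting the double bond toward the middle restores some disorder.

I will sort every chain, however rare, into saturated, unsaturated or cyclopropanated. Each class's share in my model is Σxᵢnᵢ/ΣxᵢNᵢ, where x is mole fraction, n counts that lipid's chains in the class and N counts all its chains, four for cardiolipin. These shares and the headgroups must match together. If saturation is below half, I cannot put palmitoyl at every sn-1 position, so I will give one species two kinked tails. Rings will be cy17:0 cis-9,10.

Support for this is uneven across labs. Before trusting it, I will plot area, thickness and trans fraction against temperature beside a full-composition run, replicate the coldest point for microseconds, and look for differing slopes or cold-end curvature.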